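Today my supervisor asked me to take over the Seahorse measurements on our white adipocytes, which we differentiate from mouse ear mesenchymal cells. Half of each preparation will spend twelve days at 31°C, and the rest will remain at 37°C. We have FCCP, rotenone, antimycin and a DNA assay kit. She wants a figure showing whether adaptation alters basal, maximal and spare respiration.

The decision that matters most is the analyzer's temperature. Using 37°C for everything sounds even-handed, but warmed adapted cells seem to run close to their ceiling. Their basal rate should be about 2.5-fold higher wherever I measure it, whereas the greater FCCP response visible at 31°C can disappear at 37°C. My figure could wrongly suggest that adaptation consumes reserve and adds no capacity.

1. I'll run both cultures side by side at 31°C, and a matching plate at 37°C.
2. To get them onto one plate, I'll culture cut halves separately and rejoin them. Cell numbers will drift, so I'll normalize to DNA. Replating onto adhesive-coated wells, inverted overnight, would control numbers better, but I don't want to risk dedifferentiation.
3. Each plate gets about 90 minutes without CO2 at its assay temperature. I'll begin with 1 µM FCCP and titrate in every condition as a precaution.
4. For each well, basal is the initial rate minus the rotenone/antimycin rate, and maximal is the FCCP peak minus that same background. Spare is maximal minus basal. I won't pool backgrounds, since adapted cells can have a higher one at 31°C.
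5. I'll compare cultures within each assay temperature and test the interaction of culture and assay temperature for each parameter. If basal divided by maximal approaches one in the warmed cells, I'll suspect masking.
6. To corroborate any gain, I'll measure mitochondrial relative to nuclear DNA, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunits.

Should only the 37°C plate work and its maxima match, I'll report the basal result and the similar maxima, explaining that this temperature can hide an increase. Conclusions about capacity and reserve will wait for the 31°C repeat.

What limits the warm maximum is unknown, and the evidence comes from a single lab, so I need to measure the gap in our own cells.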